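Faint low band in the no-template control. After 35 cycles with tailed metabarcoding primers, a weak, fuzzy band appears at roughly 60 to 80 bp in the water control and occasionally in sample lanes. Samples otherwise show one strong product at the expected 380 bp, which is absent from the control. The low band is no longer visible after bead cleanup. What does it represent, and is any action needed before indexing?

That is almost certainly primer dimer, and you can go ahead with indexing. Tailed primers are long enough to give dimers of about that size, and these form most readily in the water control, where there is no template to compete for reagents. With no 380 bp product in the control, the gel shows no sign of contamination.

Your bead cleanup has done what was needed. Carry the cleaned water control through indexing and sequencing, since reads can reveal contamination too faint for a gel. Check the final pool on a TapeStation or Bioanalyzer as usual, because any surviving dimers can take up indexes and cluster efficiently. If you see a peak at roughly 130 to 160 bp, one more 0.8× bead cleanup of the pool should remove it.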